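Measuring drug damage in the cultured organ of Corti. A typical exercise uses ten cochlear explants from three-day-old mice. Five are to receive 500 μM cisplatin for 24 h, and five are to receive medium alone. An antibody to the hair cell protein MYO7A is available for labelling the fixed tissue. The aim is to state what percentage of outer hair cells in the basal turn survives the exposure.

Identify surviving hair cells by their phalloidin-labelled structure and an intact nucleus, whether or not they stain for MYO7A. In neonatal mouse explants, this exposure makes MYO7A barely detectable while nearly all hair cells remain, and the signal returns almost fully after a day without drug. An antibody count therefore reports massive death where there is very little.

Stain with phalloidin and Hoechst, collect confocal stacks, and count the three outer rows along 100 μm of each basal turn. Report survival as 100 times the treated structural mean divided by the control structural mean.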